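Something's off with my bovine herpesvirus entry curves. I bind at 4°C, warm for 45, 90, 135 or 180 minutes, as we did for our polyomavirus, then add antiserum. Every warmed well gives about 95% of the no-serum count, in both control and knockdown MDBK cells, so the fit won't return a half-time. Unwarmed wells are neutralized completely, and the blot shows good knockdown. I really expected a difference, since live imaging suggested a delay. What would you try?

Your first time point is almost certainly too late. Alphaherpesviruses generally penetrate within minutes to a few tens of minutes, much faster than polyomaviruses, so both curves have probably plateaued by 45 minutes. Complete neutralization of the unwarmed wells shows that the serum works, and a real delay could easily be hidden in that first interval.

I'd repeat it like this:

1. Bind about 100 to 150 PFU per well in six-well plates for an hour at 4°C, then wash three times with cold medium.
2. Warm for 0, 2, 5, 10, 15, 20, 30 and 60 minutes, in duplicate or triplicate. Start by adding 37°C medium and setting the plate on a warm block or in a shallow water bath, because warming in incubator air takes several minutes. Use one plate per time point, with both cell types on it.
3. Stop with ice-cold medium and apply the antiserum on ice, using your existing concentration and duration. Otherwise, virus keeps entering while the antibody is still binding. Check that the zero-time wells are still fully neutralized.
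4. Overlay as usual, normalize each cell type to its own no-serum count, and fit a sigmoid that allows a lag. Compare half-times across three independent experiments.

A quick pilot at 0, 5, 15 and 45 minutes will tell you where to concentrate the points. If entry is still too fast to resolve, warm to 30°C to spread the curves out. For a sharper stop, use citrate buffer at pH 3 for one minute followed by two washes, first checking that the monolayers tolerate it.

If well-resolved curves still overlap, the delay you saw probably comes after the virus leaves the surface, since antiserum cannot distinguish fusion from uptake into an endosome. I'd then time capsid arrival at the nucleus or immediate-early expression. Compare your existing raw no-serum counts too, because normalization hides any drop in entry efficiency.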